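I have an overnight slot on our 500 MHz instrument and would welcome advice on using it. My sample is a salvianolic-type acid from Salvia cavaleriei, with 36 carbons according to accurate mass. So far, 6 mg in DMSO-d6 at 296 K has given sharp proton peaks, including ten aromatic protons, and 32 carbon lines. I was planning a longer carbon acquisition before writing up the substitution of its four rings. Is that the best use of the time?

Add a few microlitres of D2O to the tube and repeat the proton count before your slot begins. Compare the baseline with your original trace, integrate against a sharp one-proton peak and include any broad signals that have surfaced.

Ten aromatic protons may be an undercount. In this class, individual ring and oxymethine resonances can smear out while the others remain narrow, making rings look more substituted than they are. Carbons can suffer likewise, so extra scans under unchanged conditions may gain you little.

If signals are still missing, spend the night on HSQC and HMBC at around 328 K and extract carbon shifts from the cross-peaks. Both the temperature and the D2O dose are starting values with little precedent, so check a quick warm proton spectrum first. For stubborn broadening, move to acetone-d6 or methanol-d4.

Write up the rings once the C–H and exchangeable protons add up to the formula, all 36 carbons are assigned and every splitting has a matching partner.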